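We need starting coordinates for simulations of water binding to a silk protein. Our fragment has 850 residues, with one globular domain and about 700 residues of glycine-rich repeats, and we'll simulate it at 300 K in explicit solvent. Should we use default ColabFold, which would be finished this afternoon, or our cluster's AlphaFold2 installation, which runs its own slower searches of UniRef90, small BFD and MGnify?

Your two routes gather relatives differently, and that can matter greatly for a query made mostly of simple repeats. A search may pass over such stretches, probably because it suppresses matches with skewed composition. With nothing aligned there, a structure predictor tends to leave the chain extended.

ColabFold's MMseqs2 search could do this to your 700 repeat residues while handling the globular domain well. You would start with nearly the whole backbone exposed, and a simulation of practical length is unlikely to fold it. If the real repeats are compact, you would overestimate water binding.

Take the cluster route, which uses Jackhmmer for those databases. It can recover hundreds of times more sequences for silk repeats and give a consistent candidate fold, though that rests on narrow evidence and doesn't make it more accurate in general. Leave the repeats unmasked, and begin by retaining hits with at least 50% coverage and 20% identity. Compare non-gap depth at each residue with the quick ColabFold alignment to confirm that the gain lies in the repeats. Then predict five models with eight ensemble passes and relax them with Amber. If one topology recurs, simulate several of those models, and label the starting fold as provisional.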